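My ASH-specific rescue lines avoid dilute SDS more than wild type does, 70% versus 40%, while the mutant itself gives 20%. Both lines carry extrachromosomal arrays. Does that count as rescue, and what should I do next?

Yes, provisionally. I'd call it rescue with overshoot, most likely because multicopy arrays overexpress the gene. It suggests that expression in ASH is sufficient to restore avoidance, but extra activity there could also be masking a defect elsewhere.

I'd go in this order:

- Score array-positive animals against their array-negative siblings and wild type, blind, with about 30 worms each on three days. The siblings should stay near 20%. Include buffer alone to catch worms that simply reverse more.
- Cross an existing array into wild type. Avoidance near 70% would support a dosage effect, while a line carrying only the promoter driving GFP and your coinjection marker controls for the array itself.
- Reinject at five to ten times less construct, around 2 to 5 ng/µl, with filler DNA to 100 ng/µl, and test three lines. For a central claim, go straight to a single-copy insertion, which also avoids mosaicism.

Rescue to about 40% at low dose would be convincing. If a single copy still overshoots, your promoter may be too strong, or the gene may also act in neurons that oppose reversal, such as the phasmids. Compare with native-promoter rescue, and use ASH-specific knockdown to test necessity.

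Check your promoter before claiming ASH alone, since sra-6, for example, also expresses in ASI and PVQ.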